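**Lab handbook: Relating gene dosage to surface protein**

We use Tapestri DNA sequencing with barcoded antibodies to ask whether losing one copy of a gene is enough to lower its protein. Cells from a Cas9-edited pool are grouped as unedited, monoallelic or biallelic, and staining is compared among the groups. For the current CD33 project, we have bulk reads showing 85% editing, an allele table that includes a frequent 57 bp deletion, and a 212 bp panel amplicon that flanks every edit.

1. **Count only the bulk small indels as detectable until the amplicon is validated.** Calculate E × (1 − L), where E is the edited fraction and L is the share of edits deleting over about 40 bp. An L of 0.40 would turn our 85% into 51%. Size the run accordingly, because short droplet amplicons can miss long deletions despite intact primer sites.
2. **Flag products under roughly 170 bp.** Ours is 212 − 57, or 155 bp, and may collect too few reads per cell to be called.
3. **Sequence one pilot sample both ways.** Overlay the indel-length histograms, since the evidence behind these cutoffs is sparse. Matching profiles remove the discount.
4. **Trace any missing deletions.** Junction reads, cell depth and uncalled cells help show whether the library or the caller lost them. Consider testing a longer amplicon.
5. **Withhold dosage conclusions until recovery is confirmed.** A full knockout with one overlooked allele can be assigned to the wrong group or discarded, which could make losing one copy look more damaging than it is.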